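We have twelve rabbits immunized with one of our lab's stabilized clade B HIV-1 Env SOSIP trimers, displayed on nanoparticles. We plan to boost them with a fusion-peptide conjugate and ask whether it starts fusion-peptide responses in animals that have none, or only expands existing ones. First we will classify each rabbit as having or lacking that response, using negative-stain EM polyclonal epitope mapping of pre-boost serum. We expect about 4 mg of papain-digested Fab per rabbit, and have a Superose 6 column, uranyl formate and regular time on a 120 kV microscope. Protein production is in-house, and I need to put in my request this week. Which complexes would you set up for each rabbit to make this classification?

The delicate label here is "lacking," because a missed response will later look like one the boost started. EM detects only Fabs that reach their epitope and stay bound through the column, so consider what could produce an empty site.

Start with the customary half to one milligram of Fab on about 15 micrograms of trimer. With much less, rare specificities disappear. Spending all four milligrams would improve occupancy somewhat, but would not stop weak binders from leaving during chromatography. Incubating far beyond overnight could even cost you particles, since some antibodies pull trimers apart. The usual conditions seem a sensible compromise.

Abundant base antibodies worry me less, because they generally bind below the fusion peptide and three-dimensional classification can separate them. Neighbouring glycan-hole responses are harder to distinguish, so a positive really means binding in the fusion-peptide region.

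Now consider the trimer. The immunogen is the natural probe because it preserves strain-specific contacts. However, the fusion peptide is mobile, and its exposure depends on strain and stabilization. Yours might keep it mostly tucked away. A rabbit could still have responded to transiently exposed peptide or damaged trimers over weeks, while its Fabs barely occupy the intact probe. If accessibility is the limit, a few times more Fab will probably help less than a different trimer. BG505 SOSIP presents an accessible peptide, although used alone it could miss antibodies needing your strain's surrounding surface.

I would therefore set up two separate complexes per rabbit, one with the soluble immunizing trimer and one with BG505 SOSIP carrying a matching fusion peptide. Use 1 mg of Fab and 15 micrograms of trimer overnight for each, and request about half a milligram of each protein. Score a rabbit as having the response if either complex shows it, and as undetectable only if both are empty there. First confirm that a known fusion-peptide Fab, diluted into preimmune Fab, shows up through this workflow. I am fairly confident in this design, though burial in your trimer is only a risk.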